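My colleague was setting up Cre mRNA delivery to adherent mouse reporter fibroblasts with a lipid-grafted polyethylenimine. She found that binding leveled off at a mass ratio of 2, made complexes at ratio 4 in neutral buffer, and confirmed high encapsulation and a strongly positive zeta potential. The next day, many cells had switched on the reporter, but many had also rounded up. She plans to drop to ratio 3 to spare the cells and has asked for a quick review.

Cutting the polymer could make matters worse, because nothing she measured shows that the particles are dispersed. Lipid-grafted polycations can form micron-sized aggregates at low ratios, even with almost all the RNA bound and a zeta potential beyond +40 mV. These probably settle onto cells, which would explain strong delivery and injury occurring together.

She should first measure diameters at ratios 4, 8 and 16 after her normal incubation, ideally in medium too, and then compare viability at a constant RNA dose. If ratio 4 is aggregated, she should prepare it again at pH 5.4 with unchanged amounts, alongside buffer-only and polymer-only controls. A fall in size accompanied by healthier cells would point to aggregation, although pH can have other effects.

She should then choose by recombination among the dispersed, well-tolerated preparations. Raising the ratio is the first remedy to try, since acidic mixing can cost activity. This behavior is not established for every carrier, and if ratio 4 proves small, reducing the polymer remains sensible.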